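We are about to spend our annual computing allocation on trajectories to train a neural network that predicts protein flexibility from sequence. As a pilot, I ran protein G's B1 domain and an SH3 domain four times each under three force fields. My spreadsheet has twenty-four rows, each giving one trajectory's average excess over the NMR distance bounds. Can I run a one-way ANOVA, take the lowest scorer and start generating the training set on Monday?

Hold off on production, because the network will learn the biases of whichever force field you pick. Those twenty-four rows represent just two proteins, and which proteins you test can matter more than which force field you use. The rows also overstate disagreement whenever repeats explore different conformations, since the NMR signal comes from all conformations together.

1. Spend part of the allocation widening the pilot to a few dozen dissimilar, unliganded monomers. Run three or more repeats with conditions and analysis windows held constant. Flag references refined with a candidate force field, which they may flatter.

2. Collapse equal-length repeats into a single distance per restraint, R = [mean(r^−p)]^(−1/p). Each r must already be averaged with that exponent. Choose 3 if the window is around the tumbling time or shorter, 6 if far longer, and compare both if unclear.

3. Add up max(0, R − upper bound) and divide by the number of restraints, including satisfied ones. Check whether the bounds already contain pseudoatom corrections before adding any. Keep your old rows as stability diagnostics.

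4. Look at where the worst violations fall. An aromatic ring that should have been assigned ambiguously can tilt the result. Make defensible fixes across all three candidates and present scores with and without them.

5. Add experimental deviations for J-couplings and, run by run, secondary structure, size-normalized RMSD, radius of gyration, polar and nonpolar surface area, and backbone and native hydrogen bonds.

6. Replace the ANOVA with a mixed-effects model, score ~ forcefield + (1 | protein), adding nested replicates for unpooled metrics. Use a power transformation where residuals are not Gaussian. Fit by maximum likelihood, test against the model lacking force field by likelihood ratio, and follow with pairwise contrasts under false discovery rate control.

7. See whether the outcome survives deleting each protein and each repeat, and tabulate effect sizes.

If the metrics favor different candidates, choose according to the properties your network must predict, and document that compromise.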